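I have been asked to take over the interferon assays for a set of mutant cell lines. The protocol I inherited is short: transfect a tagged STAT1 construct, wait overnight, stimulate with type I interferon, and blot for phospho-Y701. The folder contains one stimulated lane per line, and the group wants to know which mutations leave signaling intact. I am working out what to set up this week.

STAT1 can acquire phosphate on Y701 simply through being overexpressed, even in cells with no IFNAR1. The bands in this folder therefore tell me that some kinase reached the protein. They cannot yet tell me that the receptor pathway works, and a badly impaired mutant could pass as normal.

My instinct would have been to blame any resting signal on interferon provoked by plasmid DNA. That predicts an empty knockout lane, which I need to see before I believe it. Nor should I assume the assay is broken. Transfected STAT1 behaves properly in some cells, support for the artifact is thin, and nobody knows why labs differ.

Here is my order of work.

1. I will ask whether we need the tag. If we do not, I will measure native STAT1 in untransfected cultures.
2. Either way, every genotype gets an unstimulated and a stimulated well, with wild-type and receptor-knockout cells as references. Any transfection also gets empty-vector and untransfected companions.
3. If the tag stays, I will pilot decreasing DNA amounts, aiming for native abundance. I want a nearly quiet knockout and an obvious wild-type response. This remedy is plausible but unproven.
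4. I will blot the inputs and quantify the two STAT1 species separately. Purifying the tag would bring its background along, and native STAT1 in a transfected wild-type well may be phosphorylated too.
5. I will divide phospho-signal by total STAT1 in each lane, then divide the stimulated value by the unstimulated one. Wild type should land well above one and the knockout close to one.
6. I will examine leftover background. If empty vector produces it and receptor loss removes it, I will suspect secreted interferon. If it tracks STAT1 dose despite receptor loss, I will suspect overexpression.

I will classify the mutants only once those references separate clearly.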